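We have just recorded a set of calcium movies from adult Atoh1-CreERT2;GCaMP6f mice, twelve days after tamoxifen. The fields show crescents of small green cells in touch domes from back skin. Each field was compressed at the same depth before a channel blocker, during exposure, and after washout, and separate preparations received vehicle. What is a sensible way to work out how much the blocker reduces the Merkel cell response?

Your cells sit in touch domes of the skin, where this driver is an established, selective label for Merkel cells. In adult palate and gingiva it can mark mostly other epithelial cells with compression responses of their own, making green signals hard to attribute. That concern comes from oral tissue, so go ahead with your line and a standard paired analysis.

1. Align the frames and discard any that went out of focus. Outline each cell body and follow it through all three periods.

2. After background subtraction, express the signal as (F − F0)/F0, where F0 is the resting level before each stimulus.

3. For cells that responded initially, calculate percent inhibition as 100 × (1 − peak during blocker / peak before blocker).

4. Do the same for vehicle, which reveals how much decline comes from time and repeated pressing. Compare the treatments with the mouse as the unit of replication.

A reduction beyond that seen with vehicle, followed by recovery on washout, supports reversible inhibition of the Merkel cell response.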